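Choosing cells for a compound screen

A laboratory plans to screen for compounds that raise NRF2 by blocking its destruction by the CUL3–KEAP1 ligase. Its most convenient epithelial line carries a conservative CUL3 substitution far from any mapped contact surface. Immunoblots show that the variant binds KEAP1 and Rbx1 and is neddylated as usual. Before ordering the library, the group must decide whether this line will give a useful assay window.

Such blots arise whenever the ligase assembles, whether or not it captures NRF2. Yet even a mild, remote cullin substitution can impair degradation, apparently by loosening the adaptor's hold on substrate. The assay window could then be close to zero, because the compounds would have nothing left to inhibit.

Make two measurements before committing to the line. First, deplete CUL3 and KEAP1 separately in it and in several wild-type lines, confirm depletion, and blot for NRF2. A rise confined to the wild-type lines suggests that the candidate's pathway is already inactive.

Second, compare empty vector, wild-type CUL3 and variant CUL3, matching expression of the two cullins and of KEAP1. Inhibit the proteasome briefly to equalize NRF2 inputs, immunoprecipitate KEAP1, and divide recovered NRF2 by recovered KEAP1. A lower ratio with the variant than with wild type indicates weakened recruitment.

Screen in this line if both tests resemble wild type, and otherwise choose another. Evidence for this kind of defect is limited to one variant and a different substrate, so let these measurements decide.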